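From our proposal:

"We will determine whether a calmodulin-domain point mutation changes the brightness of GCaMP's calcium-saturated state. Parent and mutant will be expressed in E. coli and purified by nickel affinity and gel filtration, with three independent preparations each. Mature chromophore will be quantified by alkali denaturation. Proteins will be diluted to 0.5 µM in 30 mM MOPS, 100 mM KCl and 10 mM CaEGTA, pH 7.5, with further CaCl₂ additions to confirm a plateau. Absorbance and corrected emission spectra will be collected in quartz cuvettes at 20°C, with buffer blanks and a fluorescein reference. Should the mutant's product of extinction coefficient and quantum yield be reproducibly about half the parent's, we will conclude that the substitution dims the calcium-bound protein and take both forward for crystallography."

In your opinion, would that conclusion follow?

A halved brightness could arise artificially if the mutant contained less mature protein, failed to saturate with calcium or was measured inaccurately. Poor maturation would mislead if concentration came from absorbance at 280 nm, but alkali denaturation counts only formed chromophores. Gel filtration removes aggregates, and independent preparations make a single damaged batch an unlikely explanation.

Incomplete saturation deserves attention because a calmodulin mutation could weaken calcium binding. Nominally equimolar CaEGTA leaves free calcium at roughly tens of micromolar, with the exact value sensitive to stoichiometry. However, the further CaCl₂ additions test saturation directly. Calcium binding to EGTA releases protons, but little unbound EGTA remains here, so 30 mM MOPS should hold the pH adequately.

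The optical measurements are also workable. At 0.5 µM, a rough extinction coefficient of 50,000 per molar per centimetre gives an absorbance near 0.025 over a one-centimetre path. That is low enough to make inner-filter effects minor, yet sufficient for a properly blanked instrument to resolve a twofold difference. Absorbance error also largely cancels in the product when the same reading supplies both terms, and any error in the fluorescein reference is shared by parent and mutant.

Finally, the mutation might shift the chromophore's pKa, leaving less of the bright anionic form at pH 7.5. Since calmodulin helps shape the chromophore's environment in the bound state, this would be a mechanism of real dimming under the stated conditions. The proposed conclusion does not specify a mechanism or claim anything about performance in cells, so it would still hold.

The conclusion would follow with high confidence for calcium-saturated protein at pH 7.5 and 20°C. The risk that maturation, incomplete saturation or optical error would produce a reproducible twofold difference is small, and the work should go ahead as planned, including taking both proteins forward for crystallography.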